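Immunising mice with a chemically tagged protein is meant to reveal how antibody-making cells compete. With dense tagging, though, cells recognising the tag win so completely that deleting a gene that restrains them changes almost nothing.

Similarly, a defective Lyme disease bacterium can reach normal numbers in immunodeficient mice, probably because bacterial loads approach a ceiling. Give a tenfold smaller dose and its defect appears. In both cases, an outcome near its limit conceals a large difference.

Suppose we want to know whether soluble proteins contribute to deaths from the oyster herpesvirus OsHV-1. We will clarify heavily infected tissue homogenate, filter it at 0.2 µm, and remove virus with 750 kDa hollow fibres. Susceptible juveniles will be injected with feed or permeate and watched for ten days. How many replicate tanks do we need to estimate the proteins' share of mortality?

That estimate assumes that removing most of a cause removes most of its effect, which fails when the cause is present in excess. Our heavy inoculum corresponds to the dense tagging, and our susceptible oysters to the defenceless mice. Leftover virus could kill them, and we would blame proteins, however many tanks we used.

You could not deduce this from virion size, but 750 kDa fibres can pass about 5% of OsHV-1. That twentyfold lower dose can kill about as well as the feed, probably because mortality is still saturated. So choose the membrane by the infectivity of its permeate. Start at 500 kDa, the largest cutoff that limited evidence supports. Measure residual genomes by qPCR, and pilot the permeate against feed and seawater. If it transmits infection, refilter or go tighter before allocating tanks.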